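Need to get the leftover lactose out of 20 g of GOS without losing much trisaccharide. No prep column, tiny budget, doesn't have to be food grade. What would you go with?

I'd use batch adsorption on activated charcoal, which holds trisaccharides more tightly than lactose. Carbons vary, so try this at one twentieth scale first.

1. Dissolve the 20 g in about 1 L of water and stir for an hour with 120 g of water-washed powdered charcoal.
2. Filter through Celite on a Büchner funnel. Add more charcoal if trisaccharide comes through.
3. Wash with 1 L portions of 3%, 5% and then 8% ethanol, repeating the strongest wash that removes lactose without much trisaccharide.
4. Recover the GOS with two or three 700 mL portions of 50% ethanol, filter finely and evaporate.

Keep every fraction until you have checked it by silica TLC, using butanol, acetic acid and water (2:1:1) and a sugar stain. Expect to lose most GOS disaccharides and some trisaccharide. A second pass is safer than harsher washing.

If ethanol is too costly, try Kluyveromyces marxianus or K. lactis in 10% sugar with a little yeast extract at 30 °C. Sample every few hours and stop when the lactose goes, because some strains also eat trisaccharides. Baker's yeast won't consume lactose, and lactase will attack your GOS.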